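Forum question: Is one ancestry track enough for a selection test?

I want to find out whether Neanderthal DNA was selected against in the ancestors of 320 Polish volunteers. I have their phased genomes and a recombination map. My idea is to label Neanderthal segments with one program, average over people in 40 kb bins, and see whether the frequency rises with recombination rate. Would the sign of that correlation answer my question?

**Best answer:** Most people would start with that single correlation. But in Europeans, Neanderthal maps from different programs agree only weakly at tens to hundreds of kilobases, although they agree well above several megabases. Some even correlate negatively with recombination at the finest scales.

Run a second program on the same volunteers. Build frequency maps from both mean probabilities and thresholded calls, and put them on an even grid with recombination. Split each track by scale using the maximal overlap Haar wavelet transform. At each scale, correlate the maps' coefficients with each other and with recombination's, weighting chromosomes by length and dropping each in turn for error bars. Proceed where the maps and their correlations agree. If some scales fail, first try leaving those out of your claims.

**Comment:** Do we actually know what makes the sign flip?

**Reply:** Not for certain. Programs probably miss short segments, and so find ancestry more easily where low recombination leaves long ones. Before interpreting a negative sign, run yours on genomes simulated without selection. If the calls go negative and the true ancestry doesn't, don't report selection.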